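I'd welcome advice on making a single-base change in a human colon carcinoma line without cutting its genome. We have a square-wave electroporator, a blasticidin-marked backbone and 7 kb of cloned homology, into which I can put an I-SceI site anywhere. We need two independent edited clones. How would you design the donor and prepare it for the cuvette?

Your donor needs a break to recombine efficiently, but it also has to get from cuvette to nucleus, so the timing of that break matters. Ends made early are probably open to attack throughout the trip. The customary overnight digest might therefore leave you with fewer colonies, and persuade you that a usable donor doesn't work.

There is a precedent in electroporated fibrosarcoma cells, where cleaving circular donor after entry roughly triples the colony yield over pre-cutting, and is the only one of the two routes known to give targeted clones. Your cells and pulse may behave differently, since linearizing often helps elsewhere, so test it.

Place the site about 1 kb from the base change, flanked by homology, as limited evidence suggests that nearer edits tend to be lost. Then set up three 0.8 mL cuvettes with 10 micrograms of donor each: circular with about 13 micrograms of nuclear-localized I-SceI plasmid, pre-cut, and circular without nuclease. Equalize DNA with empty vector. Plate about 500 cells from each unselected, and compare resistant colonies per viable cell. If your line shares the effect, the first should beat the second. Screen both junctions and sequence the edit before committing to either route.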